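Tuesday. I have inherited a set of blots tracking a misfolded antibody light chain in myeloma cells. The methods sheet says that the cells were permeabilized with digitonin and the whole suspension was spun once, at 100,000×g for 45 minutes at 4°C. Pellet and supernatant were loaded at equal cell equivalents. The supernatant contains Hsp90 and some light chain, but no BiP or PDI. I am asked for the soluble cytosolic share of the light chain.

A rushed write-up could wrongly label this number as inflated by vesicles. I would expect that problem after a 16,000×g spin, which leaves ER–Golgi carriers in suspension even when BiP and PDI look clean. But these samples went straight to 100,000×g for 45 minutes, so the carriers are already in the pellet with the bulk ER. There is nothing to gain from spinning them again. I will quantify the existing bands, divide the supernatant signal by supernatant plus pellet, and report that as the soluble cytosolic share of the light chain.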